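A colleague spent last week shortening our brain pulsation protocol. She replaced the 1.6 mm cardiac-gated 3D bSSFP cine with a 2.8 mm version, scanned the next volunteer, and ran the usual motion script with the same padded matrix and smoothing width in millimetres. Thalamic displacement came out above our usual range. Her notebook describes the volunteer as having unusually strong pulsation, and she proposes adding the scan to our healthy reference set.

Hold this scan back, because its voxel size could explain the high value. Phase-based optical flow reads movement from intensity changes, and voxels beyond about 1.8 mm can raise its estimates even when matrix and smoothing match. Partial volume is the suspected cause, so it cannot be trusted to dampen motion. Support for this is only qualitative, and there is no factor to divide out. Bring the volunteer back for two scans at each resolution, compare the gap with repeat variability, and keep the reference set at 1.6 mm.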